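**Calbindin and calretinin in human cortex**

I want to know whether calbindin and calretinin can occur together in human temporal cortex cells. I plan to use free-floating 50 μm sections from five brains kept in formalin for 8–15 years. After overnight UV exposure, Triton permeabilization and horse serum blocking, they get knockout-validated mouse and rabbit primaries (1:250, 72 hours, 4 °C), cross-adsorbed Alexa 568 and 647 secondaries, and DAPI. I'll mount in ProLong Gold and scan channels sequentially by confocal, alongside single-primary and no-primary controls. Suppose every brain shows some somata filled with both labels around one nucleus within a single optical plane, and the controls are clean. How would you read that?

Double immunofluorescence is easiest in briefly fixed tissue from young animals, with little background and accessible epitopes. Human cortex stored in formalin for years offers neither, so my first thought is lipofuscin and fixative fluorescence, which can appear in both channels. Overnight UV may not remove all of it. However, that signal needs no antibody and would also appear in the no-primary sections, which are clean. Lipofuscin also tends to form granular clumps rather than fill a soma.

Long fixation can mask epitopes, and antibodies may penetrate thick sections unevenly. Both would mainly hide positive cells. That would undermine a negative result or an estimate of frequency, but the question is only whether the proteins can occur together.

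Could one protein be producing both signals? Calbindin and calretinin are related, so primary antibody cross-reactivity deserves thought. Knockout validation weighs substantially against it, because knockout brain still contains the related protein. It does not guarantee identical behavior in archival human tissue, but both proteins are well conserved, and nothing described suggests a new cross-reaction. Cross-adsorbed secondaries, sequential scanning and clean single-primary controls make secondary cross-binding and bleed-through unlikely.

Finally, I consider whether two cells could be mistaken for one. Stacked somata could merge in a projection through 50 μm, and labeled terminals could outline a differently labeled neuron. Neither readily explains both labels filling the cytoplasm around one nucleus in a single confocal plane, in all five brains.

I would go ahead as planned and read the result as good evidence that calbindin and calretinin can occur together in some human temporal cortex cells, without inferring how common those cells are. The remaining risk of artifact seems small, and I am fairly confident in that conclusion.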